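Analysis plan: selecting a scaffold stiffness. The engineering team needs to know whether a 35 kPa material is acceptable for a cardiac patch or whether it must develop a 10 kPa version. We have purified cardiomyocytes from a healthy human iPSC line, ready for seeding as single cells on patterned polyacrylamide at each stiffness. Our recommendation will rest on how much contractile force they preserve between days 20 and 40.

A hasty analysis could reject the stiffer material for a decline partly caused by feeding. Restoring glucose boosts early force but tends to hasten weakening and death, especially on stiff substrates. We will therefore maintain cells through day 40 in their purification medium, without glucose recovery: glucose-free RPMI 1640, glutamine, B27 with insulin and 4 mM sodium DL-lactate, renewed every two days. For each stiffness, we will report retention and the geometric mean of individual day 40/day 20 force ratios. Because findings vary across labs, parallel glucose cultures at both stiffnesses will check this choice before we advise the engineers.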